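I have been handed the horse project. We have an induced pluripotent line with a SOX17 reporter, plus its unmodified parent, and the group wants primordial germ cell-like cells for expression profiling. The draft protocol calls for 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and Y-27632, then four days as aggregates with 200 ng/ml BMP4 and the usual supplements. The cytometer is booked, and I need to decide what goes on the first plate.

My instinct is to run the full recipe and leave BMP4 out of a few wells as a blank. But those cells will already have spent a day in BMP4 and a WNT agonist. Some lines need no more added BMP after that, and a second dose suppresses germ cell formation. My blank could be my best culture, and a gate drawn above it would hide the cells I want.

So I will keep the preinduction and aggregate in 0, 10, 50 and 200 ng/ml BMP4, giving zero as many wells as the rest. Undifferentiated cells and the reporter-free parent will set the gate.

On day 4, I will compare percentage and yield, meaning positive fraction times live cells per aggregate. Then I will check sorted cells for SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2.

The evidence for suppression is thin and comes from rhinoceros, so my horse cells may well want the full dose. I will repeat the series before choosing. If zero wins, I still cannot call specification BMP-independent, because every well received BMP4 at the start.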